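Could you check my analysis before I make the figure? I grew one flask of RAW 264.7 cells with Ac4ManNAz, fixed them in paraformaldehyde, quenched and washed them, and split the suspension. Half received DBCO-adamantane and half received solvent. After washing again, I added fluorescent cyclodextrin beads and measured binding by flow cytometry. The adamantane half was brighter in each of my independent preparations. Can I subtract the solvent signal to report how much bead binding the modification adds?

Yes, that subtraction answers your question.

Tagged and untagged macrophages become hard to compare when they encounter adamantane while alive. Growing RAW 264.7 cells in Ac4ManNAda for two days raises CD11b, CD86 and F-actin without any cyclodextrin, and soluble adamantanes partly do the same. Extra capture can then reflect activation, which calls for tag-only and sugar-only controls.

Your cells were fixed before they met adamantane. They cannot respond by making receptors, rebuilding actin or engulfing beads. Both halves also came from the same flask, so they share any effect of the azido sugar. You have no need for an activation panel.

Keep the bead-to-cell ratio, incubation time, washes and cytometer settings identical. Gate on single cells and exclude free beads. For each preparation, subtract the median fluorescence of the solvent half from that of the adamantane half. Plot the paired values, then report the mean difference with a confidence interval, counting each independent preparation as one replicate. Describe it as the bead binding added to fixed cells by the modification.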